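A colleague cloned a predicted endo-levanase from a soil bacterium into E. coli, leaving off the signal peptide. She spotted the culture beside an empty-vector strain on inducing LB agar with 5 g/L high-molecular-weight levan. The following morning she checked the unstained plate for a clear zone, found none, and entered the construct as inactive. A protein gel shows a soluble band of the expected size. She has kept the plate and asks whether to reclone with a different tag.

An active endo-levanase can make levan agar cloudier than it was, so the lack of a clear zone does not justify the entry. Clearing probably requires more complete digestion than a spot of cells may achieve overnight, even when their lysate is very active.

She should postpone recloning and compare the agar around the two spots again. A turbid halo confined to her construct is a candidate positive. Whatever she sees, she should cut plugs from beneath the growth, the surrounding zone, its margin, a distant area and the control. After melting them at 100°C, she can run 0.5 µL portions on silica thin-layer chromatography against levan, fructose, sucrose, 1-kestose and nystose, then stain for sugars. An oligosaccharide ladder found only at or near her clone would support endo-activity and overturn the entry.

Her enzyme may look different, as experience of the turbid halo is limited to one enzyme on one levan. If the plugs are inconclusive, she should follow reducing-sugar release by the lysate before changing the construct.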